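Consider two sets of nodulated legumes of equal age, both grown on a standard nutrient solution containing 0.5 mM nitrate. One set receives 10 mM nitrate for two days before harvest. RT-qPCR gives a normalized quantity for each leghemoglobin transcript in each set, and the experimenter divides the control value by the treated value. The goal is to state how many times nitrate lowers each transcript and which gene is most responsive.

Let E₀ be a gene's expression without nitrate and T its expression after the high dose. The quantity sought is the true fold repression, R = E₀ / T.

The standard control supplies a different numerator. Its nitrate level was chosen to permit nodulation, but leghemoglobin transcripts can respond to doses that leave nodulation intact. If the background removes a fraction f, the control contains E₀ × (1 − f). For the same treated endpoint, it follows that:

apparent fold repression = E₀ × (1 − f) / T = R × (1 − f).

Losing one third therefore understates repression 1.5-fold, and losing two thirds understates it threefold. Replication cannot remove this bias, because every control shares it. Moreover, f differs between genes. Two genes that are each truly repressed twelvefold would appear to fall eightfold and fourfold with those two losses.

The experiment must therefore measure E₀ directly.

1. Raise all inoculated plants on nitrogen-free medium for four weeks, letting their nodules feed them. This is the step that removes the bias.
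2. During the final two days, hold one group at 0 mM to obtain E₀, and give another 10 mM KNO₃ to obtain T. Give a third 0.5 mM KNO₃, and a fourth 10 mM KCl to test for salt effects.
3. Collect all nodules at the same age, so that maturation does not enter the ratio.
4. Quantify each gene separately, correct for amplification efficiency, and divide by the geometric mean of two stable reference genes.
5. Report R = E₀ / T, and estimate f = 1 − (expression at 0.5 mM / E₀).

For planning, expect f to lie between about one third and two thirds. That range rests on short exposures in Lotus japonicus and applies only to transcripts. Continuous feeding may give another value, so measure a group grown throughout on 0.5 mM before using f to reinterpret older data.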